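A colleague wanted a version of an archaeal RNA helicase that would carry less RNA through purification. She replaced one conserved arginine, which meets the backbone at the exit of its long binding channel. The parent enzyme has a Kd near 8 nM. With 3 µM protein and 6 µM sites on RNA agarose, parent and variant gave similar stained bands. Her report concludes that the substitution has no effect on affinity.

When RNA sites are in excess and far above Kd, nearly all the protein binds over a wide range of affinities. Here, even a tenfold weakening would leave about 97% bound before washing. The channel's remaining contacts probably carry the variant through the washes too, so similar bands were the likely outcome despite the arginine's conservation.

She should conclude only that binding persists. Such mutants behave inconsistently between labs, so she should check hers by gel shift, titrating both proteins through the nanomolar range against subnanomolar RNA.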